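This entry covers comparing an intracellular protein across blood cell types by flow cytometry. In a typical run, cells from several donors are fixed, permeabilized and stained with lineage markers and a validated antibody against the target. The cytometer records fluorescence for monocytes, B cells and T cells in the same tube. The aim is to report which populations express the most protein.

1. Add an independent antibody against another epitope before ranking populations. A specific antibody may detect its target unevenly across cell types, and neither calibration beads nor extra donors remove that bias.

2. Titrate both antibodies, stain with each alone and swap fluorophores, because competition and channel effects can mimic disagreement.

3. Gate on lineage markers and subtract each population's background, so that target brightness does not define the populations.

4. For clearly positive cells with signals A and B, compute d = log2(A/median A) − log2(B/median B), using medians across the tube's positive cells. Compare d between populations with donors as replicates. A separation of one unit means that the antibodies differ twofold about relative levels.

5. Rank the populations with each antibody. Accept differences that agree in direction and clearly exceed the disagreement, since a single antibody can reverse the order.

6. Resolve conflicts by mass spectrometry of sorted cells, because averaging cannot reveal which reagent is right.

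These precautions are reasoned from limited tissue-staining evidence. Step 4 checks for the discrepancy in your panel.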